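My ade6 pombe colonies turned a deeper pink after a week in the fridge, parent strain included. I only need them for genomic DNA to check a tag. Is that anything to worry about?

No, that's normal, and they are fine for genomic DNA. Mutants in ade6 accumulate an intermediate of adenine synthesis that forms a red pigment once adenine in the plate runs low, and the colour often deepens with storage. Your parent strain doing the same fits that, and the pigment won't affect your tag check.

You can do colony PCR straight from the plate. For a cleaner prep, grow a colony overnight in 5 mL of YES at your usual temperature, with adenine at about 225 mg/L to keep the cells pale. Run the parent alongside as your untagged control, and freeze a glycerol stock of any correct clone, since pombe doesn't keep well in the fridge.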